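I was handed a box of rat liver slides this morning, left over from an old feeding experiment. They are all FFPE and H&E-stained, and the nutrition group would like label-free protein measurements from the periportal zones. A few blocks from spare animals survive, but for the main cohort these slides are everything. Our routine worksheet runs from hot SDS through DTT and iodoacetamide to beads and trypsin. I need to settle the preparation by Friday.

What bothers me is the eosin, which will come along into the lysate. If I follow the worksheet and alkylate there, I could end up with only a fifth or so of the peptide. The dye's role isn't proven, but I can't count on later washes to repair things.

So I'll move the bead clean-up forward. I'll lyse without either cysteine reagent, add 200 µg of beads and 2.5 volumes of acetonitrile, and shake for ten minutes. Two washes in 70% ethanol and one in acetonitrile come next. Once the beads are in bicarbonate buffer, I can do the 10 mM DTT and 20 mM iodoacetamide incubations, digest, and clean the peptides. That ought to give about what unstained liver would.

I'm extrapolating from human brain, though, so the spare blocks go first. I'll cut neighboring sections from several rats, stain half, and try each order on both kinds. The number I want is stained yield over unstained yield for the same area, by fluorescent assay, ideally near one. Comparing protein lists at equal loading would only falsely reassure me.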